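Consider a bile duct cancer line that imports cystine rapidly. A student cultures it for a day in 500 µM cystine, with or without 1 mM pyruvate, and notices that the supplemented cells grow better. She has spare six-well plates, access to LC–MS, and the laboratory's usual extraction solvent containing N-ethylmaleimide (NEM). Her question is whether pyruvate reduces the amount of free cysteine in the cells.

The usual solvent cannot answer her. Cysteine binds pyruvate reversibly, and trapping the free thiol drives that equilibrium backwards until bound cysteine is counted too. The signal may therefore stay flat while free cysteine falls.

She should use unmodified 80% methanol and quantify 1DC and 3GC, which cysteine forms permanently with triose phosphates in the living cell. For equal cell volumes, she divides each peak by its labelled standard, then by the control ratio. With precursors and export steady, values below one indicate less free cysteine, although this evidence is indirect and gives no concentration.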